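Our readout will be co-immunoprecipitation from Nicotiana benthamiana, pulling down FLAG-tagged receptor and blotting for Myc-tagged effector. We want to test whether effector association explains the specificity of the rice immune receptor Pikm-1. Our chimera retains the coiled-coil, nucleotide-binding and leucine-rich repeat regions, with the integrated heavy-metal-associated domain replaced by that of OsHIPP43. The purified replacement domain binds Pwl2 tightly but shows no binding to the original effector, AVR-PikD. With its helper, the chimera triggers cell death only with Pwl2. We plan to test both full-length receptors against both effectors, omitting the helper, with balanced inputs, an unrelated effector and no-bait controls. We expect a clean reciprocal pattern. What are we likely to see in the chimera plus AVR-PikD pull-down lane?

An empty lane is expected because the purified OsHIPP43 domain does not bind AVR-PikD and the chimera does not respond to it. Neither observation, however, measures association with the full-length receptor.

The binding experiment excludes a strong interaction with the isolated replacement domain. The pull-down adds the coiled-coil, nucleotide-binding and leucine-rich repeat regions, whose contribution has not been tested. The cell death result does include those regions, but it reports activation, and an effector can associate with a receptor without activating it.

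The two supposedly negative pairings are also unequal. Pwl2 with Pikm-1 meets a receptor with no history of recognising it. AVR-PikD with the chimera meets most of its own receptor, which evolved to respond to AVR-Pik effectors held at the integrated domain. Secondary contacts with the surrounding regions are therefore plausible and could survive the swap. At the concentrations reached by transient expression, even weak contacts can give a band.

The controls do not remove this possibility. Balanced inputs address expression differences, the no-bait control addresses binding to beads, and the unrelated effector addresses general receptor stickiness. All could be clean while AVR-PikD associates with the retained regions. Omitting the helper prevents protein loss through cell death but leaves those surfaces present.

On balance, the chimera plus AVR-PikD lane is likely to show a Myc band, possibly weaker than those of the matched pairs, although the stated facts cannot guarantee one. Such a band would indicate association insufficient for activation and would remain compatible with the integrated domain determining specificity. The experiment should proceed with one addition, Pikm-1 lacking the integrated domain tested against both effectors, to show whether the retained regions account for any band in that lane.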